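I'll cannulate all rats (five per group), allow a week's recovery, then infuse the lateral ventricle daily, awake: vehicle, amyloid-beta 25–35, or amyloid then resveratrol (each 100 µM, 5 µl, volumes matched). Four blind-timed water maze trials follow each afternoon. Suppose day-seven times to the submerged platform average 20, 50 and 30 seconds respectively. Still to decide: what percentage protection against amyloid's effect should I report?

I need the amyloid deficit as my denominator, and that is 50 minus 20, or 30 seconds. Resveratrol brings the time from 50 down to 30, removing 20 of those seconds. Dividing by 50 instead would give 40%, but that treats a zero-second swim as full protection, when even vehicle rats need 20 seconds.

Before trusting the ratio, I wonder whether surgery and repeated infusions could slow swimming, since latency depends on movement as well as memory. But every rat is cannulated, recovers for a week and receives the same volume, so any general cost of the procedure is already in the vehicle baseline. To mislead me, the impairment would have to be specific to amyloid, and large. Over the same route, taking 50 seconds instead of 20 means swimming at 40% of normal speed. That would be conspicuous disability, which I would not expect from 0.5 nmol of this peptide per day in the ventricle. A modest 10% slowing would add only about 2 seconds. Swim speeds or a visible-platform trial would confirm this, but poorer navigation is much the likelier explanation.

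I also ask whether resveratrol might improve performance on its own, as there is no resveratrol-only group. It would have to take 20 seconds off independently of amyloid to explain everything, and healthy rats at 20 seconds have little room for that. The missing group limits what I can say about mechanism, but it does not alter the fraction of the deficit removed.

So I would report about 67% protection, calculated as (50 − 30)/(50 − 20) × 100. I would describe it as a roughly two-thirds reduction in the amyloid-induced increase in day-seven escape latency, with treated rats remaining 10 seconds slower than vehicle controls.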